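To discover what a solute binding protein binds, you warm it with candidate compounds and look for one that delays melting. Sometimes even the right compound does nothing. The site is probably occupied already, by ligand picked up in the producing cell, and thorough dialysis can bring the signal out.

Now think of a geneticist hunting for bacterial mutants that cope badly without manganese. She leaves manganese out but keeps iron in, and a mutant she wants may grow perfectly well, possibly because iron fills in. In both experiments, something already present does the job of the thing being tested.

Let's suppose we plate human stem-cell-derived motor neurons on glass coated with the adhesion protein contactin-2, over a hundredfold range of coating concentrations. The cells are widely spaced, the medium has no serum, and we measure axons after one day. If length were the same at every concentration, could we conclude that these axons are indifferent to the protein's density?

Well, who else in that dish can supply adhesive protein? The neurons can. Our coating is the test compound, or the manganese, and their secretions would be the occupying ligand, or the iron. We could end up dismissing a protein that matters.

Chick sensory axons can grow as far on bare glass as on an adhesion coating, apparently by using shed proteins. Labs don't all agree, and for motor neurons it's just a suspicion, so look at uncoated glass.

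You can't dialyse away a source that's alive, but you can deny its products a landing place. Take glass with gold dots 30 to 140 nm apart, and fill the space between with protein-repelling polyethylene glycol, or PEG. Tether contactin-2 to the dots through nickel-NTA and a His tag at its membrane end. Confirm that cells can't settle on PEG alone, and then read axon length against dot spacing.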